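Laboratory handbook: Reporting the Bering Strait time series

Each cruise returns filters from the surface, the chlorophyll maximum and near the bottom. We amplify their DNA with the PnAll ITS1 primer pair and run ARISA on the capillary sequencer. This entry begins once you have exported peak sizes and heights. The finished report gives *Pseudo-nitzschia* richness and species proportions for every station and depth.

Never treat a peak as *Pseudo-nitzschia* merely because it falls in the expected size range. Step 2 has the greatest effect on the report.

1. **Correct the sizes.** Measure the offset using sequenced products and bin to 1 bp. Offsets vary among laboratories, and some targets are only a base or two apart.

2. **Give every peak a class.** The primers are a perfect match to *Fragilariopsis oceanica*, which is common here, even in summer surface water. Other cold-water genera may also amplify.

   | Corrected size (bp) | Assignment |
   |---|---|
   | 142 | *P. pungens* |
   | 147 | *P. obtusa* |
   | 150 | *P. seriata* or *P. australis* |
   | 151 | *P. seriata* |
   | 168 | *P. delicatissima* |
   | 178 | *P. arctica* (1 bp above prediction) |
   | 180 | *P. granii* (1 bp above prediction) |
   | 190 | Non-target *F. oceanica* |
   | Any other | Unassigned, genus unknown |

3. **Count confirmed targets only.** Score the two *P. seriata* genotypes as one species. Admitting 190 bp would overstate a one- or two-species sample by 50–100%. Add unassigned peaks only in a labeled upper estimate.

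4. **Divide each target's height by the sample's total target height.** Leaving in a non-target fraction f multiplies all proportions by 1 − f. Since *F. oceanica* favors cold, salty water, the error can resemble a difference between water masses. If no targets appear, record zero richness and undefined proportions.

5. **Keep the excluded signal visible.** List *F. oceanica* and unassigned peaks separately as percentages of total height, so readers can see how much was set aside.

6. **Test the assignments.** Recompute with unassigned heights in the denominator and sequence peaks that change the interpretation. Sequence common peaks at the outset and periodically afterward. Check available regional diatom sequences for primer sites and product lengths, and verify a new size list for any new region.

7. **State the limits.** Proportions refer to amplified ITS1 copies and have not been validated against cell counts. Before comparing with another dataset, match its signal measure, cutoff and denominator, which may include *F. oceanica*.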